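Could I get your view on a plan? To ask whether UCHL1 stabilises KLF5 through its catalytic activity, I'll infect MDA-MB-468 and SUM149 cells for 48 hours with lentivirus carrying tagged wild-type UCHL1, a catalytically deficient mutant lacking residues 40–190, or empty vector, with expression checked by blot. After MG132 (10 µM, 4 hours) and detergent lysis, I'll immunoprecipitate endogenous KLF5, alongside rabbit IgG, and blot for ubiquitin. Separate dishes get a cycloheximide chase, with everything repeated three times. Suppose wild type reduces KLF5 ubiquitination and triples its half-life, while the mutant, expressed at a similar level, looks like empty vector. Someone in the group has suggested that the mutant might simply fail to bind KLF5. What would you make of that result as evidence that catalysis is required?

I start with what the virus makes. UCHL1 has only 223 residues, so deleting 40–190 removes about two-thirds of it, including the catalytic cysteine, histidine and aspartate and most of the fold. The remnant could misfold, aggregate or go to another compartment. A matching band tells me only that it is present. Your colleague's concern therefore seems likely to be right, and the mutant will also have lost ubiquitin binding, which can affect the free ubiquitin pool without catalysis.

Next I follow KLF5. It could be deubiquitinated by UCHL1, or simply shielded from its ligase. Either would leave fewer chains to accumulate under MG132 and slow its loss in the chase, and the deletion would abolish both. At lysis, some KLF5 may stay in the chromatin pellet, while ubiquitinated partners can accompany the rest onto the beads. That could distort the smear, though it would not explain a tripled half-life.

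I would conclude that UCHL1 stabilises KLF5, but that the need for catalysis remains untested. I would repeat with full-length C90S, which should preserve the fold, confirm comparable KLF5 binding by co-immunoprecipitation, and measure ubiquitination after denaturing lysis. If C90S binds but fails to stabilise, catalysis is probably required, although direct action on KLF5 would still need testing with purified proteins.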